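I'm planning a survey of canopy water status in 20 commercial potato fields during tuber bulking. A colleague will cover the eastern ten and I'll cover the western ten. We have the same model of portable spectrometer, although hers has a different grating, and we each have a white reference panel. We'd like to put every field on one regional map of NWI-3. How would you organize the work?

Start by meeting to read the same potato plots at the same moment with both instruments. Otherwise, an instrument difference could appear on your map as an east–west moisture pattern. An NWI-3 offset is known in wheat, from a passing report on Jaz configurations differing in both mirrors and grating. Whether it occurs in potatoes, or with only the grating changed, isn't established, so check your own pair. Don't assume the panels settle it.

Include well-watered and dry canopies, and each use your survey panel, height, field of view and processing. Calculate (R970 − R880)/(R970 + R880), and plot her value minus yours against the pair's average. Judge those gaps against the smallest field difference worth mapping, because even highly correlated instruments can disagree.

If a consistent gap matters, try removing its mean from her values, or use a fitted line if the gap slopes. Confirm the adjustment on separate plots, preferably on another date, and show the remaining uncertainty.

Draw one map if the gaps are negligible or the adjustment holds. If they are large and irregular, or you cannot meet, map each half separately.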